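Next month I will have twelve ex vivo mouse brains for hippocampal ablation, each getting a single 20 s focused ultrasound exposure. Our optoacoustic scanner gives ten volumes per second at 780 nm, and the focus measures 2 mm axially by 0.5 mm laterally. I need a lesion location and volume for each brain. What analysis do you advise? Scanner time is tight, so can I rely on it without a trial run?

The usual choice is to subtract the baseline from the last heated frame and outline the biggest increase, but that can miss the core. There the signal rises and then reverses during exposure, while the tissue around it tends to plateau, sometimes at a higher gain.

You can rely on the geometry below without a trial, and on excluding cooling frames and flat traces. You cannot assume that a reversal means damage on your rig, or that the thresholds will transfer. Labs get differing results, and whether harmless warming also causes a reversal is unsettled.

Start, therefore, with a few pilot sites, including one too gently heated to lesion. Section them and compare with traces from the core, its surroundings and unsonicated tissue. You want flat unsonicated traces, and reversals before switch-off only where there is damage.

Analyse the recordings this way:

1. Collect 10 s before each exposure, and calculate every voxel's relative change from its median over that period.
2. Drop voxels that sink from the start, keeping those that rise and then sink.
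3. Average in concentric ellipsoidal shells four times as long as they are wide.
4. Fit an exponential heating curve to each shell's 20 s of exposure. Later frames fall through cooling alone.
5. Flag R² < 0.95 to begin with, provided the trace cleared the noise before its rise broke off. Should movement interfere, a thinly supported alternative is to flag 250 µm shells with a derivative below −5% per second during exposure. Tune either cut-off on your sections.
6. Put the outermost flagged shell's inner and outer lateral radii into V = (4/3)πhr³, with h = 4, and quote both volumes.

Expect a coarse answer, often one shell short. The lesion continues past the last clear reversal into shells that only plateau.

If the pilot pairs reversals with lesions, process the remaining brains this way. Otherwise, section them all.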